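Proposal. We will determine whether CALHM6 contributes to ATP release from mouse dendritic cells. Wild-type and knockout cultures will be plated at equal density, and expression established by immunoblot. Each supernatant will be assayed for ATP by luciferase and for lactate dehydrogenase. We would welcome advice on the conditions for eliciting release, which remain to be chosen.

Review. Most readers will worry about ATP leaking from dead cells, but your lactate dehydrogenase measurements already address that. My concern is that expression is your only evidence of readiness for a protein that must travel before it can work. Cells regulate that journey separately, and cargo that has not arrived is easily judged incompetent. Yeast gene editing offers a possible example: the nuclease MAD7 can perform badly until its nuclear targeting signal is exchanged, although improved delivery is an untested explanation.

Your channel would need to be in the plasma membrane. If dendritic cells store it internally, a short assay could lead you to deny it a role that it really has.

In macrophages, the brief calcium chelation used for CALHM1 produces no detectable CALHM6-dependent release despite good expression, probably because surface recruitment is needed. I can only suspect this of dendritic cells, but I would begin with the macrophage conditions. Use ordinary calcium-containing medium, add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together, and leave it unchanged for three hours so that ATP builds up with little breakdown. Include inhibitor-only wells and, in the pilot, a chelation arm. If the suspicion holds, the genotypes should separate after sustained stimulation and not after chelation.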